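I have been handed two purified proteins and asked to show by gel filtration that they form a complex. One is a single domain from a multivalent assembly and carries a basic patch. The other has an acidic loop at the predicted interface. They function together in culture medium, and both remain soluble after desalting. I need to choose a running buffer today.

My instinct says 50 mM NaCl, but even that could screen this lone contact while the column pulls the partners apart. Even 10 mM might break it. I will therefore dialyze, mix and run in 20 mM HEPES, 5 mM NaCl, pH 7.2. I can afford to lose free basic protein on the resin, provided I judge binding by co-elution against single-protein runs. That salt level rests on little evidence, so I will step upward afterward. Low salt also invites artifacts, so I will check by native mass spectrometry in 5 mM ammonium acetate.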